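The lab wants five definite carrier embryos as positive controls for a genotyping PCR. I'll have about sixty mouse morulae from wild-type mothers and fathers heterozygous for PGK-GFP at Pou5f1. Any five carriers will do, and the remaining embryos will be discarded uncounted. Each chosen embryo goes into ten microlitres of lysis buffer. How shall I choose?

Maternal GFP can't give me false positives, since the mothers lack the cassette.

I would be reading a marker that may keep time with its host gene, perhaps through nearby regulatory elements. PGK reporters come up at around eight cells in Pou5f1 and only in blastocysts in Sox2, so stage has to be judged for each locus. Mine is the early one, though a lagging carrier might still be dim.

Missing that embryo would matter if I were measuring transmission or keeping dark controls, and I'm doing neither. Late onset hides carriers, but cannot make a noncarrier green. With about thirty carriers available, I'll put the dish under the fluorescence microscope, take five clearly green morulae, wash them and lyse them separately.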